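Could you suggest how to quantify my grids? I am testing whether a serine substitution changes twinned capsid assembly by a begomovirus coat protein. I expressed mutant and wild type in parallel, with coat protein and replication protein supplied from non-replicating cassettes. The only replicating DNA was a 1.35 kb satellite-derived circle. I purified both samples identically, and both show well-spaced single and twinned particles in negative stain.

You can count the twins as geminates in the ordinary way. Pair counts become misleading with full-length DNA, around 2.7 kb, which can yield two unfused shells side by side even when the geminate interface is broken. Your only replicon is half that length, so that concern does not apply.

Code the images, count twins and singles, and compare twins/(twins + singles) across independent preparations. Expect plenty of singles even from wild type. A matching fraction means the substitution is tolerated, while a consistently lower one suggests impaired assembly.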